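Triangles circle beneath a dish, and a tadpole that sees them is supposed to swim along. A freshly fed one often just sits there, probably because it is full. Its eyes may be excellent, but an observer who counts only followers will mark it down as unable to see.

Drug hunters face something similar with Theileria, a parasite that drives cattle white blood cells to divide. A compound can thin out the parasites while division carries on, possibly because enough remain, and a growth assay reports nothing. Each test depends on a follow-on event that the real effect does not guarantee.

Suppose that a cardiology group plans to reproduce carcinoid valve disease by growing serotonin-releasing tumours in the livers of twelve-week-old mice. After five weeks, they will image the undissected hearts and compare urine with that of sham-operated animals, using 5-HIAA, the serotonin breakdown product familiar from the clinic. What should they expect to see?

Serotonin excess is the counterpart of the tadpole's sight or the parasite's decline, and conversion to 5-HIAA is the follow-on event. That gives grounds to suspect an underestimate, though only experience with mice can confirm one. In these animals the marker can indeed look almost ordinary while the right heart valves thicken. Mice have another disposal route, attaching a sugar acid to serotonin, which may be responsible. The group could end up doubting an excess that is really there.

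They should make urinary serotonin their main measurement. That means collecting each mouse's last 24 hours of urine, measuring unconjugated serotonin, dividing by creatinine to correct for dilution, and comparing the logarithms between groups. Since results elsewhere are inconsistent, they should keep 5-HIAA as a secondary assay and check which of the two follows valve volume.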